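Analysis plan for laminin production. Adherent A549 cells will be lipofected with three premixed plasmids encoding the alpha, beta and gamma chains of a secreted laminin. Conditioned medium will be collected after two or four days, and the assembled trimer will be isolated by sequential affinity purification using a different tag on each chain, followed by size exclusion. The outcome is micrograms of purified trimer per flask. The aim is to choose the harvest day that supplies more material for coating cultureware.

Yield will be analyzed directly, with the flask as the experimental unit. After lipofection of three plasmids, many expressing cells can lack detectable expression of at least one. That matters when fluorescent cells are counted as having the entire set, or when a result is attributed to each such cell. Here the purification isolates the assembled product, and no conclusion rests on the proportion of cells that made it. Reporters and multicolor gating are therefore unnecessary.

Flasks will be seeded at equal density and given the same transfection mixture, then assigned at random to a harvest day. Both harvest days will be included in each independent transfection. All medium will pass through the same purification, and the presence of the three chains will be confirmed in the trimer peak. Yield will be calculated as protein concentration multiplied by the volume of the pooled peak.

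We will report the mean difference between harvest days, paired by transfection, with its confidence interval. Production will use the day giving more purified trimer per flask, or day two if the yields are comparable.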